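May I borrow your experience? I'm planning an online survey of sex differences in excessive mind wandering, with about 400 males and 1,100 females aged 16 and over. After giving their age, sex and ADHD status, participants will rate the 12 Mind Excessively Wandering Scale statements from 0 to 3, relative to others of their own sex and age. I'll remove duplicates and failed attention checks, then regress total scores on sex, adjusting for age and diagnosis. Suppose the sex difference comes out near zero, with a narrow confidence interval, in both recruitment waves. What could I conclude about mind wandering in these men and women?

I first ask what this scale was built on. It was developed in adults with and without ADHD, who reported how often each statement applied to them. Comparing group means silently relies on a given rating meaning the same amount of mind wandering in every group. Does that hold here? Your participants will rate themselves relative to others of their own sex and age, so men and women are being handed different rulers.

Suppose women's minds really wander much more than men's. A typical woman compares herself with women and picks a middling answer, while a typical man compares himself with men and picks the same answer. The difference disappears before the regression sees it. People might partly ignore the instruction or misjudge their peers, leaving some difference intact, but I can't tell how much. Even partial compliance could shrink a modest effect to nearly nothing, and this instruction targets exactly the contrast you want.

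Would your checks reveal it? Attentive participants would follow the instruction most faithfully, and both waves would share the problem. A narrow interval only locates the difference in relative ratings precisely. Even measurement invariance tests could pass, because a shift shared by all items looks like a change in the trait mean.

So I could conclude only that these men and women place themselves similarly among their own peers, after adjustment. I couldn't conclude that their minds wander equally. Before launching, I would remove the comparison instruction and use the standard frequency anchors for everyone. If you also want peer-relative ratings, collect them separately afterwards.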